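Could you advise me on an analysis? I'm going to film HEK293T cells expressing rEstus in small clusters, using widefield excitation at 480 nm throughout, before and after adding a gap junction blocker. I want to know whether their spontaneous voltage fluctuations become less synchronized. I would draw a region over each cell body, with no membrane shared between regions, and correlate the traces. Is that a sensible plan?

Yes, keep your cell-body regions. The interior of these cells causes trouble when F480/F400 is converted to millivolts, because spots that are bright at 400 nm lower the ratio and mimic depolarization against a membrane calibration. You are correlating F480 alone, so that extra signal never reaches your result. Your regions also have no membrane in common.

Average each region frame by frame, subtract background, and remove the slow bleaching trend. Then calculate the correlation coefficient for each pair of cells, and compare the same pairs before and after the blocker.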